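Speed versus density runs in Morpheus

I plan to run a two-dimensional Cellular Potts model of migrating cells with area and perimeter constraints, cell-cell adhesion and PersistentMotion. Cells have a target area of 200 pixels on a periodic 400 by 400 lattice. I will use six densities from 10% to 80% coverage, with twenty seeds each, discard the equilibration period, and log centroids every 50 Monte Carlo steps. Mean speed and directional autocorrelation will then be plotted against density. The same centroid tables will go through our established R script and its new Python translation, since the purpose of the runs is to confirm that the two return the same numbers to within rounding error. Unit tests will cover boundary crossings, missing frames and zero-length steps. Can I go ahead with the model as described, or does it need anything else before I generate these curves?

Since both scripts will read the same centroid tables, the simulation only has to supply input varied enough to expose differences between them. Your settings give about 80 to 640 cells, which should range from mostly free movement to frequent collisions and crowding. Six densities with twenty seeds each is ample for that.

Several things would matter if you were interpreting the curves biologically. Sampling every 50 Monte Carlo steps can underestimate path speed and miss short persistence times. The lattice can favor certain directions, and adhesive clusters may keep growing after the nominal equilibration period. None of these undermines your comparison, because whatever they do to the trajectories reaches R and Python identically. Variation between seeds drops out for the same reason.

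The more relevant risk is that ordinary trajectories never exercise the cases where a translation tends to diverge. A cell crossing the periodic boundary needs its displacement unwrapped. A missing frame changes the time lag and can bring out different defaults for missing values. A step of zero length has no direction, so one script might omit it while the other carries an undefined value into the average. Those are exactly the cases your unit tests cover. Other likely slips, such as shifting a lag by one or averaging over steps instead of cells, should show up as numerical disagreements in either the full runs or the tests with missing frames.

Both scripts could also share a mistake inherited from the R version, and agreement would not reveal it. But your stated aim is to establish that the translation reproduces an established script, and matching outputs on identical input is direct evidence of that. Allowing for rounding error is appropriate, since the two languages may accumulate sums differently.

I am confident the model is adequate for this purpose. Go ahead and generate the curves as described.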